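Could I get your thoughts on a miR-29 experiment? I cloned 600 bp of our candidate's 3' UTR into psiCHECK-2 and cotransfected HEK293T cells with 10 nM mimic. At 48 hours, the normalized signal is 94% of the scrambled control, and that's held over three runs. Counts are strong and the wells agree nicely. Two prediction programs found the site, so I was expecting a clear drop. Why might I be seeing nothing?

My best bet is that the site isn't functional, since predictions often fail and programs share similar seed rules. However, you need a positive control before trusting that negative.

1. Test the mimic on psiCHECK-2 carrying a perfectly complementary site or a known target UTR, such as COL1A1. If that doesn't drop clearly, replace the mimic and check delivery, since strong counts only prove the plasmid got in.
2. Sequence your insert to confirm that the site is intact and in the sense orientation.
3. Check that you're dividing Renilla, which carries the UTR, by firefly.
4. Try a miR-29 inhibitor and a seed mutant, in case endogenous miR-29 already represses the reporter.

If the control responds and your verified reporter stays flat throughout, I'd move to another candidate.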